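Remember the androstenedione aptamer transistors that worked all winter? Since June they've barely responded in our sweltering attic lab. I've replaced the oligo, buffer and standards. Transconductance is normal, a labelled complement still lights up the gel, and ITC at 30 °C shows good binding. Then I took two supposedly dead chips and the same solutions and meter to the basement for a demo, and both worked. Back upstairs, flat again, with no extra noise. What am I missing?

The attic heat is most likely stopping the aptamer from switching. ITC shows that it binds in solution, and the complement shows that DNA is present, but neither shows the shape change your transistor needs to detect a neutral steroid. Temperature alters the unbound fold, so upstairs the aptamer may already be in its binding shape and bind with almost no signal. The chip may also be well above 30 °C, where binding itself could weaken.

Tape a thermocouple beside the gel and note its temperature upstairs. Then test one covered chip in the basement at 20, 25, 30, 35 and 40 °C, and again at 20 °C, using a blank and a mid-range standard equilibrated at each step. Reversible loss of response confirms temperature. Record the sign, since the response may return reversed above a silent range, depending on the sequence. Watch the gel too, since clouding or shrinking would implicate the polymer. If warming does nothing, try a dark, covered cell with dry connectors upstairs to check for light or humidity effects, although normal transconductance and noise make those less likely.

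The simplest fix is to measure downstairs, or use a Peltier stage at your winter temperature, staying above the dew point. Recalibrate there, and keep the other supposedly dead chips, which are probably fine. If you must work hot, look for a reproducible, dose-dependent response above the silent range, then hold that temperature and recalibrate. Failing that, try changing the switching stem by one or two base pairs, although a longer stem may lock in the binding shape. Compare melting curves with and without androstenedione before making new gels.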